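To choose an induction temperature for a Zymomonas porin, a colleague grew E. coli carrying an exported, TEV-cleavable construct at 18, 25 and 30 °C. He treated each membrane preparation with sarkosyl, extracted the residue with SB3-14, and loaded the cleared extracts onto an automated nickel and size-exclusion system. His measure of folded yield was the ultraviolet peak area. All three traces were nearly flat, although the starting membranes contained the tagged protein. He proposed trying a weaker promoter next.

These traces cannot yet tell him anything firm about folding. The instrument sees only what dissolves, and sarkosyl pretreatment can keep a recombinant porin in the pellet even when the second detergent would extract it from untreated membranes. Such a loss could flatten all three traces and hide any effect of temperature.

Before recloning, he should divide the total membranes from one culture and omit sarkosyl from half. He should extract aliquots of both halves with 1% SB3-14 or 5% Elugent, centrifuge at 100,000 × g for one hour, and run equal shares. Blotting equivalent amounts of the wash, extracts and pellets will locate whatever the detector misses. This control matters because the effect is thinly documented and many porins fractionate normally.

If direct extraction restores the peak, he should repeat the temperature series that way, relying on the columns to remove inner membrane proteins. Oligomer size and a gel shift on boiling can then report on folding. He should also confirm tag removal before settling on SB3-14, which can disable TEV protease.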